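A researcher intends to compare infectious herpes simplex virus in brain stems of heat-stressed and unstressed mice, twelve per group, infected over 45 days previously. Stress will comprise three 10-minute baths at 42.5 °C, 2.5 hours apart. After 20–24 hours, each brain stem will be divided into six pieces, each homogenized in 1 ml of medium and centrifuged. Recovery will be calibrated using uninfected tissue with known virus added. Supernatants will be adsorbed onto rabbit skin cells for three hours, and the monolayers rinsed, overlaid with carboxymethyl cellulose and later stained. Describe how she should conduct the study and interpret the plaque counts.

A plaque requires infectious virus. Latent genomes cannot make one, and homogenization and centrifugation remove the living neurons that could reactivate in culture. Without reactivation, you should see essentially blank monolayers. Tissue toxicity could mimic plaques, but dilution and rinsing limit it, and HSV immunostaining resolves doubtful foci.

Could infected tissue hide virus that your uninfected calibration recovers? These mice will have neutralizing antibody, but roughly 10 to 20 mg of tissue in 1 ml dilutes its residual plasma several thousandfold, probably beyond substantial neutralization. Both groups are also immune, and antibody should change little within a day. Interferon carryover is similarly diluted and acts poorly across species. Spiking spare latent homogenates from both groups would check this cheaply.

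Go ahead as planned, handling controls identically apart from heating. Keep samples cold, assay promptly, plate all the supernatant, include uninfected blanks and stain after about three to four days. Sum the six pieces for each mouse, then compare the proportion of positive mice by Fisher's exact test, with plaque totals secondary. More positives after heating supports stress-induced reactivation with infectious virus in the brain stem, although it could have travelled from the ganglia. Occasional control positives suggest spontaneous reactivation, and zeros mean below your detection limit.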